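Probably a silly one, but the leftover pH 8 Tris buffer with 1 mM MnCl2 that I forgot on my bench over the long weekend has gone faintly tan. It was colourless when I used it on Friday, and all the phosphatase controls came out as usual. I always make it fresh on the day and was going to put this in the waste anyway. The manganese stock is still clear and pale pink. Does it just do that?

Yes, it just does that. At pH 8, dissolved oxygen slowly oxidises Mn(II) to brown Mn(III) and Mn(IV) oxides, and it takes very little to tint a solution over a long weekend. Your stock stays pale pink because MnCl2 in water is mildly acidic, and oxidation is extremely slow under those conditions.

Friday's buffer was fresh and colourless and your controls behaved, so there's no reason to doubt the results. Put the leftovers in the waste as planned and carry on making it on the day. If it has left a tan film on the bottle, a rinse with a little ascorbic acid solution will lift it.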